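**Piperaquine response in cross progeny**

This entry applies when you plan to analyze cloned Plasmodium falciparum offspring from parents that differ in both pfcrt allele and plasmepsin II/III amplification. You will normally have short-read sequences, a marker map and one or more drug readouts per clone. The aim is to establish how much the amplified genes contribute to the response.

1. Count copies in every phenotyped clone, as repeat-unit depth divided by single-copy flank depth. This matters most, because clones with the amplified haplotype often have fewer copies than their parent.

2. Graph the counts by haplotype. The gap between class means, divided by the parental gap, shows what share of a linear effect the marker preserves.

3. Make a table of counts against pfcrt genotype, since nearly empty cells limit what you can estimate.

4. Fit a dosage slope and confidence interval inside each genotype. This can expose associations that a marker scan misses. Keep readouts apart, because the responsive background varies with the assay.

5. Put the marker and the counts through the same scan model and genome-wide cutoff, so that the comparison is fair. If only the counts pass, and their fit is clearly better, record the marker's poor tracking of dosage as the reason for the missing peak. If both fail, report the slopes and record the reason as unresolved.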